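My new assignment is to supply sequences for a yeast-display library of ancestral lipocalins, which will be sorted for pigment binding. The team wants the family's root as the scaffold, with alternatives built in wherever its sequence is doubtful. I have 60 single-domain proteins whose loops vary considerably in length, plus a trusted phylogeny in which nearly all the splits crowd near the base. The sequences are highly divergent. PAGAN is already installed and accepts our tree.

Every library member will inherit the scaffold's mistakes, so the aligner comes first. Handing PAGAN our tree is tempting, but in divergent, gappy, star-like families the correct guide tree can degrade its deepest ancestors while improving the rest. Clustal Omega can do likewise, for reasons not established.

1. I will estimate height, shape and gap frequency from a rough alignment and locate the target node. Short internal branches, about one substitution per site and nearly 0.05 indels per substitution mean that the choice matters. At twice that height, or an indel rate around 0.125, I should warn the team that any aligner may get most of the root wrong.
2. I will make the primary alignment with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to beat phylogeny-aware aligners at the root. Several domains would call for E-INS-i (`--genafpair --maxiterate 1000`). I will avoid default FSA.
3. I will make another with PRANK and our tree, since PRANK benefits at all depths. Any PAGAN run for the root will use its own guide tree.
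4. I will reconstruct from each untrimmed alignment on the trusted phylogeny, using marginal reconstruction and likelihood-based indel inference.
5. I will turn disagreements into library alternatives and distrust any scaffold much longer than its rivals or modern lipocalins. Underalignment appears worse than overalignment, probably because split columns become extra residues. I must measure the ancestor itself, as alignment length does not predict its length.
6. If the choice remains close, I will simulate on our tree with plausible indel rates, run each pipeline, and align each inferred root to the true one. Accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Averaging over nodes would conceal a bad root.

That last check is useful because the rankings rest on simulations with known, clock-like trees, and real proteins or newer software may behave differently.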